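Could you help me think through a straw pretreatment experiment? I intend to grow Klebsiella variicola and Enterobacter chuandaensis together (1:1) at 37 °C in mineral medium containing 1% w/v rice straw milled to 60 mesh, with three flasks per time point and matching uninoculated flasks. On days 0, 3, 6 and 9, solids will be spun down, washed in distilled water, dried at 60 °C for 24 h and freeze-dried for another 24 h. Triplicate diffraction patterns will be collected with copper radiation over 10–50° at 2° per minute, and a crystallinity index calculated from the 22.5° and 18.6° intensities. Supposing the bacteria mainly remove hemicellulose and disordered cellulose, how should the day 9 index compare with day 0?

I start with what the index responds to. It is (I22.5 − I18.6)/I22.5, comparing the main cellulose reflection with a trough dominated by disordered material. Removing hemicellulose and disordered cellulose should lower the trough relative to the peak, even though no new crystals form.

Could something hide that? Bacteria will pellet with the straw and add amorphous scattering. As a rough estimate, consuming 2 g of the 10 g of straw per litre might yield 0.5–0.8 g of cells and capsule. They would have to replace nearly everything removed to cancel the effect, and respiration makes that unlikely. I expect them only to blunt it.

What would I see if the bacteria did nothing? Nine days of soaking could leach amorphous material and raise the index slightly. Day 0 solids are also washed and dried, however, which removes much of that difference, and the uninoculated flasks will reveal the remainder.

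I also wonder about a spurious instrumental spike near 22.5°, since the calculation uses only two intensities. A spike could distort one scan, but cellulose gives a peak a few degrees wide, so a narrow feature would stand out. It would have to recur across scans, specifically in inoculated samples, to create a false trend. That is very unlikely, and overlaying the triplicates would expose it.

So I expect the day 9 index to be higher than day 0, probably by a few percentage points as a rough estimate, with the uninoculated flasks changing less. I would attribute the rise beyond those controls to bacterial removal of amorphous material, which enriches the residue in the crystalline cellulose already present.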